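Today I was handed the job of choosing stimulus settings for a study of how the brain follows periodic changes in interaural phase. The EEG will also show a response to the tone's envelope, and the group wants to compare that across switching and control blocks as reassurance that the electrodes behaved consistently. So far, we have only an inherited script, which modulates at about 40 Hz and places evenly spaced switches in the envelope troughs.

I will raise the modulation to about 80 Hz. With the inherited settings, the switching response has a harmonic right on the envelope frequency, possibly strong enough to inflate that peak, even though a lone phase change can suppress it. We could end up blaming good electrodes for the mismatch. Around 80 Hz, the frequencies still coincide, but the harmonic should be too faint to matter much. The supporting evidence is narrow, so I will pilot the new setting and check that the harmonics on either side sit near the noise floor.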